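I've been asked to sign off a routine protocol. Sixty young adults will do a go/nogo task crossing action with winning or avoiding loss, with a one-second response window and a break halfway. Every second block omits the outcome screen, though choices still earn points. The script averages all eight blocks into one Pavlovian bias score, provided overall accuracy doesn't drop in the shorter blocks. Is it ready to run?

We're treating two circumstances as interchangeable on the strength of a total. Totals can hold steady while their components move in opposite directions, and a contrast between those components picks up exactly what the total conceals.

Without outcomes, people tend to press less mainly for loss cues. Go-to-avoid worsens and nogo-to-avoid improves, so our accuracy check could pass while the pooled score comes out higher than a feedback-only one.

The script needs changing first. I'll add the prediction that omitting feedback enlarges measured bias, provisionally by about 40%, even if accuracy rises. We'll score the block types separately, adjust their comparison for block number, and inspect all four conditions before interpreting it. The protocol will list both diminished perceived control and more cautious responding as possible explanations.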